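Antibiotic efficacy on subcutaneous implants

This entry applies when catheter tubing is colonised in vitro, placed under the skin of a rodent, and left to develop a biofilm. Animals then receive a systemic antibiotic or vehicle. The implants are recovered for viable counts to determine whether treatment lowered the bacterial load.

These implants have no blood flowing through them. Tissue and immune cells plug intact lumens, which can make effective drugs appear useless.

1. Open the tubing lengthwise before inoculation, so that biofilm forms on accessible surfaces.
2. Place all pieces lumen down against the tissue, since the drug arrives from there.
3. Correct flipped or stacked pieces before closing, because both lose tissue contact.
4. Test a reference drug first, ideally on opened and intact pieces, as the benefit rests on little evidence and may vary between drugs.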